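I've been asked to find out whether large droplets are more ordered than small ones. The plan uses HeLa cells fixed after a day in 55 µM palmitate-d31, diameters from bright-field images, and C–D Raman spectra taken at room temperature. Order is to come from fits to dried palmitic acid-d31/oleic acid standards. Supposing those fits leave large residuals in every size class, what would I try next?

What all the fits would have in common is a model material standing in for the real one. If the model never adopts the sample's physical state, the software can only pick the least bad shape, and samples that really differ may all get the same answer.

Here the state is an ordered one, with a narrow band at low wavenumber, and the free acid mixtures are known to miss it. They probably don't mix completely. I could keep just the liquid, oleic-rich ones for their uniformity, but then I'd be describing ordered droplets with fluid standards. I'd overstate disorder throughout and might dismiss a size effect for no good reason.

So I'd replace the standards with DPPC-d62 and DOPC. Phospholipids seem an odd choice for neutral lipid, but they cover nearly the full range in these cells. I need seventeen chloroform mixtures, with DOPC/DPPC-d62 running from 0 to 8 by halves, dried on calcium fluoride. Once about ten positions on each agree, I can interpolate the normalized spectra and refit with background and baseline terms.

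My droplets should resemble almost pure DPPC-d62, so I'll have to read the residuals at zero carefully. Any that peak at still lower wavenumber go down as out of range, counted separately for each size class.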